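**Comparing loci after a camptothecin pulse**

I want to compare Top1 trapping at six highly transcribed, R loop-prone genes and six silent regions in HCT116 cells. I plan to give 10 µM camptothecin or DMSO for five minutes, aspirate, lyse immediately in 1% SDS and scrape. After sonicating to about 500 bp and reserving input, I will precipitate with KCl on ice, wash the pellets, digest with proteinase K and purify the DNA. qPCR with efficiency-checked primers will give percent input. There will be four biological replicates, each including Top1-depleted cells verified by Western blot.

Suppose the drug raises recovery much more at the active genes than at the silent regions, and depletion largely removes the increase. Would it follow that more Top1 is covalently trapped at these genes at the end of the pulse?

Three clocks are running during this pulse. Camptothecin enters and traps Top1 within roughly a minute or two, the complexes reseal on a similar timescale once drug is removed, and substantial proteasomal degradation generally takes tens of minutes. Five minutes therefore allows trapping with limited loss. A wash would be dangerous, but we aspirate and go straight into SDS, so the residual film still contains drug until the enzyme denatures.

Next we ask what comes down. Potassium dodecyl sulfate precipitates protein along with any covalently attached DNA, so it does not identify Top1. Could polymerases or R loops carry active genes into the pellet? SDS strips noncovalently bound proteins, and a bare hybrid has no protein anchor. Any steady background also appears with DMSO. Depletion could alter transcription and so affect some other adduct, but that adduct would have to respond to a Top1-selective drug and rival the direct product within five minutes, which seems unlikely.

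Could the signal saturate? One adduct is enough to precipitate a fragment, so a second goes uncounted. At a rough density of one complex per 5 to 10 kb, only 5 to 10% of our 500 bp fragments carry one, and doubles are rare. Crowding at active genes would shrink the contrast. Top1 also nicks the template, but the opposite strand remains amplifiable, so we lose at most about half the signal from a singly nicked fragment. That would not manufacture a large excess either.

Finally, silent chromatin might shear less readily, but SDS removes most of that packaging, and longer fragments would carry more adducts, favouring the silent regions. Percent input and checked primers handle copy number and amplification differences.

Yes, I am fairly confident that the stated result would mean more Top1 is covalently trapped at these genes at the end of the pulse, and I would go ahead as planned. The risk of an artefact is low, and this reading does not require R loops to be the cause.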